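A well of primary blood vessel cells can receive plenty of plasmid and make barely any protein from it. The cells probably detect the foreign DNA and shut its expression down. The general point is that a preparatory step is also a stimulus, and the response can spoil the experiment.

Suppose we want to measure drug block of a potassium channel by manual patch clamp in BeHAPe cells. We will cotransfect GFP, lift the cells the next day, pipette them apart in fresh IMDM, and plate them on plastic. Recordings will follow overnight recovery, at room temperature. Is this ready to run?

Here too, living cells are disturbed before we measure them, and may react. Pipetting and fresh medium take the place of the DNA, and what we stand to lose is the seal, so a usable channel could seem unrecordable.

Not yet, then. One laboratory's observations indicate that both steps make BeHAPe membranes bleb, which can prevent gigaohm seals. The remedy is gentler preparation, and it is only partial. Culture cells for a week past confluence and filter their medium. The day before recording, lift with Versene, resuspend in that conditioned medium, and pass through a 10 µm mesh, barely pipetting. Plate in the same medium, and finish each dish within about 30 minutes in bath solution.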